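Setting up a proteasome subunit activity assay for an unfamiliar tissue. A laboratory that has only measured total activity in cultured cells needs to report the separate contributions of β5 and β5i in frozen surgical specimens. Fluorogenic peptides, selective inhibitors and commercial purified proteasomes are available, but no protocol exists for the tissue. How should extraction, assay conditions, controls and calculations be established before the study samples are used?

Use Suc-LLVY-AMC with selective inhibitors, validated first on purified proteasomes and then on pooled spare tissue.

1. Homogenize cold in 50 mM Tris pH 7.5, 5 mM MgCl2, 1 mM DTT, 2 mM ATP and 10% glycerol, without protease inhibitors. Clarify and freeze single-use aliquots.
2. Start with 2 to 20 µg protein and 100 µM substrate at 37°C, reading at 380/460 nm. Choose conditions linear with time and protein, and omit SDS.
3. Titrate ONX 0914 from 1 nM to 10 µM against both purified proteasomes and extract, preincubating for 30 minutes. Take the highest dose that spares β5 and confirm it on known mixtures. Tissues can contain β1-β2-β5i intermediate proteasomes, which may need more inhibitor than immunoproteasome, so a minimal dose risks counting them as β5. Calibrate on this subtype if obtainable.
4. Include vehicle, 1 µM epoxomicin, AMC standards in extract, a purified enzyme spike and a pooled reference on every plate.
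5. Subtract the epoxomicin-resistant rate. The β5i fraction is (observed inhibition minus β5 inhibition) divided by (β5i inhibition minus β5 inhibition), using the purified controls' fractional values. With immunoproteasome as the reference, report this as a lower bound. The remainder is β5 plus any surviving intermediate activity, so check whether immunodepleting β5i lowers it.
6. Check repeatability across three days, aiming for a CV below 15%, and test freeze-thaw stability.

Report pmol AMC/min/mg as contributions to LLVY cleavage, since these are not subunit amounts. If no selective window emerges, use Ac-ANW-AMC and Ac-WLA-AMC or activity-probe gels. Keep an adjacent section for histology, because infiltrating leukocytes add β5i and red cells add β5.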